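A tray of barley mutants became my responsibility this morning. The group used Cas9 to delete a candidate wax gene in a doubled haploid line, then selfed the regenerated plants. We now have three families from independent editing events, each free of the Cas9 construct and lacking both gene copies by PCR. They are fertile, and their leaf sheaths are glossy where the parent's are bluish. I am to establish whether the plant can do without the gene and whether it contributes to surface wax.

What could make three independent families mislead me in the same direction? Had the starting plant carried two different haplotypes, all the nulls might have become homozygous for one of them over a long region, possibly the only one that allowed survival. Their viability and their appearance could then reflect those variants.

The parent here is a doubled haploid, so its homologs were already essentially identical. Copying one over the other during repair would expose no hidden parental alleles, and neither would selfing. I have no need to map loss of heterozygosity.

I will grow the three families with their wild-type siblings and the parent in randomized positions, score seed set, and measure wax per unit of sheath area. Each editing event will count as one independent test. The siblings help control for tissue culture mutations, and I will keep the usual watch for odd segregation or stunted plants that could signal a suppressor or aneuploidy.

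The fertile nulls support calling the gene dispensable in our glasshouse. If altered wax follows the deletion in every family, I will assign it a role in wax deposition.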